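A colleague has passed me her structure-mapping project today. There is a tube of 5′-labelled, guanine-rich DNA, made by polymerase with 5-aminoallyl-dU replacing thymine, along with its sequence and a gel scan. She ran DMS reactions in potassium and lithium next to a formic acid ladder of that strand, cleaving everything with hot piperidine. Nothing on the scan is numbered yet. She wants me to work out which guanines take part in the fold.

I should count every aminoallyl-dU (X) as a band, reading the ladder as A+G+X and the DMS lanes as G+X. My habit is to skip thymine positions, but this replacement gets cut in both chemistries. Going up a DMS lane, I would drift one guanine towards the 3′ end for each X I passed. I might also mistake an X next to a protected run for an unprotected G.

So I need the expected positions on paper first. Then I can find a distinctive cluster and work outwards, letting the sequence tell me whether each shared band is G or X. Only the real guanines get a score, which is 1 − (potassium intensity / lithium intensity) once I have removed background and normalised to each lane's total.

I cannot identify X by darkness, since the evidence is only qualitative and comes from one aptamer. If a stretch will not line up, I will probe a plain thymine copy and see which bands drop out of the pattern.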